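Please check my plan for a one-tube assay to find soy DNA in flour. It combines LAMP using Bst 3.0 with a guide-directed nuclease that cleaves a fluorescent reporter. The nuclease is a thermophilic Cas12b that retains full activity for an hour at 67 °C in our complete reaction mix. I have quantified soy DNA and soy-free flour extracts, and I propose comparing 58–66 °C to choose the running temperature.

Your range is appropriate. Cooling below normal LAMP temperatures helps when the nuclease is only moderately heat-tolerant and stops reporting in the hot mixture. Yours remains fully active in that mixture above your highest setting, so proceed normally. Run 58, 60, 62, 64 and 66 °C in triplicate with about 1,000 copies and no-template controls. Shortlist the settings giving the earliest reporter signal with clean blanks, then choose between them using a dilution series. Confirm on spiked flour, soy-free flour and related legumes against qPCR.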